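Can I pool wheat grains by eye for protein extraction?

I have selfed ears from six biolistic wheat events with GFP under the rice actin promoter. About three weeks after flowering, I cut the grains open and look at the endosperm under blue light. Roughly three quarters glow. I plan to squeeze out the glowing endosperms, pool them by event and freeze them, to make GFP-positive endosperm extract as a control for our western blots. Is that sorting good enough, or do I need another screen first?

Your sorting is good enough. Pool the fluorescent endosperms by event and freeze them as planned.

An extra screen is needed when someone uses glowing endosperm to choose grains that are supposed to grow into expressing seedlings. After bombardment, the embryo can stay dark although its endosperm is bright, even with the actin promoter and a 3:1 ratio. Anyone making that prediction has to compare the tissues grain by grain in each event.

You are extracting the very endosperms that you scored. Whether their embryos would have expressed GFP has no bearing on what goes into your tube, so there is no reason to germinate them or to discount your count of positives.

Just follow normal extraction practice. View an untransformed grain of the same age under the same settings so that you can recognize background fluorescence, and prepare some untransformed endosperm as your negative control. Keep samples cold and freeze them promptly. Since GFP abundance can vary between events, run a small dilution series to choose a suitable loading, then store the extract in aliquots.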